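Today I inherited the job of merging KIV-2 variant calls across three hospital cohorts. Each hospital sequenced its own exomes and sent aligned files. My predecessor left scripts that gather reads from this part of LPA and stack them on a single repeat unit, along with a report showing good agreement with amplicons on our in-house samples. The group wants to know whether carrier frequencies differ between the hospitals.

My first thought is that a shared final alignment makes the cohorts comparable. But each hospital's mapper has already decided which reads I will gather. KIV-2 reads sent elsewhere stay lost, while imported reads from neighboring kringles look like variants. I could mistake a processing difference for a population difference.

So I will check every header against my predecessor's aligner, version, options and reference. Wherever I cannot confirm identity, I will group the whole file by read name, convert it to paired FASTQ and remap it to the full genome our way. A hospital is exempt only if some of its samples give matching calls by both routes. The size of this effect is poorly established, so that comparison is worth having.

Afterward I can extract within strict boundaries, retaining multimappers and omitting the KIV-2B first-exon region in predicted noncarriers, then realign and call.

The old report cannot vouch for these cohorts. I need amplicon results for a subset, scored by hospital and subtype as F1 = 2TP/(2TP + FP + FN).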